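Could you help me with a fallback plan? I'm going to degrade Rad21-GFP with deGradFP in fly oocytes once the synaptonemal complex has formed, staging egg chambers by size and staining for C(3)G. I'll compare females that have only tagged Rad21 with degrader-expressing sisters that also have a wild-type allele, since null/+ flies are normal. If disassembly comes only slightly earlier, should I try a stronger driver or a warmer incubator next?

Your comparison has degradation running on both sides. When a reference group is pushed the same way as the experimental one, the gap narrows, however well the treatment works. People who silence fly neurons meet this with their inactive version of tetanus toxin, which can dampen behaviour by itself, perhaps through toxicity, so the total deficit looks too small.

Your equivalent is the sisters, which assemble the complex using tagged Rad21 and then lose that protein. If their complex falls apart early too, you could blame a perfectly good degrader. Driving it harder might just move both groups.

Normal null/+ flies never have subunits pulled from a finished structure. That removal can give roughly half the full phenotype despite a wild-type allele, for reasons still unproven. Not every lab finds this, so test it before changing the induction. Keep the degrader heterozygous in the parent to obtain siblings of each Rad21 genotype that lack it. Make those your negative controls, score about 30 ovarioles per genotype, and analyse the induced heterozygotes as a partial-loss group.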